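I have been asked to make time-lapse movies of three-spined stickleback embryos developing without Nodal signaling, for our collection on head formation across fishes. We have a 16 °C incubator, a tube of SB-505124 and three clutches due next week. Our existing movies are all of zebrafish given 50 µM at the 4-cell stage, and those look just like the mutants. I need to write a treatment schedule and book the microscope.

What catches my eye is the change of species. Zebrafish timing can fail elsewhere: medaka reportedly disintegrate if dosed before the blastula stage, whereas just 7.5 µM at that stage gives missing somites, severe nervous system defects and frequent cyclopia. That restriction isn't established for stickleback, but 15 µM at about 20 hours after fertilization works at 16 °C. I'll cross earlier and later starts with doses around that, score survival and defects separately against solvent controls, and book five days of imaging. Testing only cleavage-stage embryos could miss the usable window.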